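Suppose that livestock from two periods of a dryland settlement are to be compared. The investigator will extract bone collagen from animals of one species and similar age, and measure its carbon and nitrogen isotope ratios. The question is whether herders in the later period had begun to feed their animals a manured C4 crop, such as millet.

A rise in both ratios does not establish manuring, because wild plants could produce it too. Across semi-arid northern Chinese grassland, leaf δ15N averages some 2‰ higher in wild C4 annuals than in biennial and perennial C3 herbs. Findings differ among laboratories, so determine the local C4-minus-C3 offset, D, from plants sharing unmanured ground. Next estimate each group's C4 share of dietary nitrogen, f, from δ13C and plant nitrogen content. Subtract D × (f_later − f_earlier) from the observed δ15N increase. Treat manuring as a candidate only when the remainder is clearly above zero.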